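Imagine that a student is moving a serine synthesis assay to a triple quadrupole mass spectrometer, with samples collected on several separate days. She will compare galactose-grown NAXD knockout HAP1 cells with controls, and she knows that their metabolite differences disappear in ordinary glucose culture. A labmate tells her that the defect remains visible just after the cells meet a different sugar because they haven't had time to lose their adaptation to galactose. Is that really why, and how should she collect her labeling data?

Her labmate might be right, but that explanation has not been demonstrated. What we do know is the observation. Give these galactose-grown cells [U-¹³C₆]glucose for 10 or 30 minutes, and both lines label 3-phosphoglycerate, or 3-PG, well and similarly, while the knockout labels phosphoserine and serine less. She can use that without settling why it works.

You might expect her to stay with a nutrient the cells already have. A day of labeled glutamine does detect the block, but it gets only limited label into 3-PG. As for labeled galactose, experience at the bench suggests slow growth. So she should use the glucose pulse.

Here is the procedure. On each occasion, she seeds both lines in six-well plates, with 250,000 control or 500,000 knockout cells per well to get matching numbers at harvest. They spend 24 hours in IMDM. She washes them with warm PBS and feeds them glucose-free DMEM containing 25 mM galactose, 4 mM glutamine and 10% nondialyzed fetal bovine serum.

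About 72 hours later comes the step to remember. She adds the tracer to the medium already in the well, at a dose chosen in a pilot, and stops at 10 or 30 minutes. She also keeps unpulsed wells to show the starting pools.

Wells bound for ion chromatography get a warm 100 mM HEPES wash, and the rest get PBS. All are extracted with 4:1 methanol/water at −20 °C. She separates 3-PG and phosphoserine by ion chromatography and serine by HILIC, with transitions covering M+0 through M+3. After natural-abundance correction, she divides M+3 by the total of all four.

Then she compares the lines within each collection day. When the precursor labeling matches and the knockout's products lag behind, she should conclude that serine synthesis is blocked downstream of 3-PG.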